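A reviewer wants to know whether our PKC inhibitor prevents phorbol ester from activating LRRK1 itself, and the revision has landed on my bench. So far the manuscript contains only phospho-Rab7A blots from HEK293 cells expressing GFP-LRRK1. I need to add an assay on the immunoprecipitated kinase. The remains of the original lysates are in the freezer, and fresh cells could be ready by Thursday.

Thawing those lysates is tempting, but the methods section says they were made in 1% Triton X-100. That suited the blots. For this assay it would give me a healthy LRRK1 band with little activity, leaving less room to see inhibition. I will wait for Thursday.

I will starve the cells overnight and give 160 nM PMA for 30 minutes, with or without inhibitor, keeping unstimulated controls. Then I will lyse in 0.3% CHAPS, which, like 1% digitonin, leaves the enzyme working more like recombinant LRRK1. After capture and Triton-free washing, I will assay against Rab7A and normalise the phospho-to-total ratio to the LRRK1 on the beads.

There is not much evidence on how large the loss is, so one extra pair of dishes will go into Triton. Recombinant and kinase-inactive LRRK1 will provide the benchmark and the background.

I should also warn my coauthors that the new input lanes will look fainter. CHAPS releases about half as much Rab7A, so those raw signals cannot be set against the original figure.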